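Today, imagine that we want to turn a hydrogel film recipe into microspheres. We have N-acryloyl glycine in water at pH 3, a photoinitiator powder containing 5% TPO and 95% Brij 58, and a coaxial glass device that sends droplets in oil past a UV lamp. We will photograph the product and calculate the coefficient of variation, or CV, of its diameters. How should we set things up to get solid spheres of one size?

You may be tempted to keep the 0.1 wt% powder that works so well in films and leave uniformity to the pumps. Do that, and you should expect a CV above 50%. Use a hundred times less, 0.001 wt%. If you write down one number today, make it that one.

Next, make the monomer 25 wt%. Those droplets gel cleanly in about 15–30 minutes. At 10 wt%, you get debris and a cloudy suspension after 15–20 minutes, even with 0.01 wt% powder. We read that as incomplete gelation, though we are going by appearance alone.

Now set the aqueous phase to 60 µL/h and the oil to 2400–3600 µL/h, which gives a CV near 5%. The pumps do still count, since oil at 4800 µL/h roughly triples that.

Begin with about 20 minutes of UV, enough for over 90% conversion, and look at the particles themselves. Don't borrow the timing from a film. With 10 wt% monomer, even ten times the film's gel time can be too short.

If you find debris, keep the droplets in the light longer. At 10 wt%, slowing the oil to reach about 30 minutes visibly reduces debris, but you get irregular, partly fused particles. Would longer tubing at the same flow avoid that? It's an open question, so check the shapes if you try it.

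Why should a little powder wreck the sizes? Most likely because it is nearly all surfactant. That lowers the interfacial tension and would push orderly dripping toward a jet. The initiator nanoparticles, or stray light curing liquid near the nozzle, could also be to blame, but less powder helps whichever it is.

I can't promise these numbers for another monomer, oil, lamp or device. For our system, choose 25 wt% monomer with 0.001 wt% powder, and give it more time before you give it more initiator.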